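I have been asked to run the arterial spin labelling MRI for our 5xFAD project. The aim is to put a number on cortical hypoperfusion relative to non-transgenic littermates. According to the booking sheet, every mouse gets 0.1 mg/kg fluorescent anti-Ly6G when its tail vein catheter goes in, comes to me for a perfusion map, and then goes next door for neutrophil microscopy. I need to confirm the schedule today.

The scanner cannot see the fluorophore, but it will register any flow the antibody restores. Even with neutrophil numbers intact, anti-Ly6G may unstick cells in amyloid capillaries, whereas littermates have hardly any to unstick. Dosing everyone alike could leave me mapping a partly rescued deficit.

I will move the injection after the perfusion scan and report that scan's genotype difference. The evidence is slim and varies across labs, so I will also rescan some mice of each genotype after antibody or vehicle and test whether the antibody response depends on genotype.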